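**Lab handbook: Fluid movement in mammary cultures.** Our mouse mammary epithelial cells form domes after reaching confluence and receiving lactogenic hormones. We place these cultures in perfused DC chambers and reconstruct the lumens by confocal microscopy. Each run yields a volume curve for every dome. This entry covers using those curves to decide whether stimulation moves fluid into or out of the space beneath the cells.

Stall any migration of the monolayer, and judge transport only from domes whose surroundings are verified to be still. A sheet moving in a field can deflate domes that would otherwise swell, probably by disturbing their rims. Untreated curves can thus point the wrong way however often they are repeated.

1. **Find the stalling dose on flat cultures.** Titrate the PI3K inhibitor LY294002 at the working field until movement along it nearly vanishes. Kidney cells stop near 25 µM and reverse at 50 µM, so extra drug adds no safety. Do not substitute blebbistatin, which relaxes the wall.
2. **Keep exposure steady.** Lift off silicone stencils, which can absorb the compound. Give an hour of pretreatment and match that concentration in the perfusate.
3. **Use four groups.** Cross field or sham with inhibitor or vehicle to separate drug effects from field effects. Begin at 7.5 V/cm, recording for one hour before, four hours during and three hours after stimulation.
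4. **Image beyond the dome.** Acquire 1 µm slices at intervals of ten minutes or less, with enough surrounding cells to track. Express volumes relative to baseline, since starting sizes vary.
5. **Verify stillness locally.** Inhibition may be uneven, so measure velocity around every dome. Derive one cutoff for all groups from sham motion, with volumes hidden to prevent bias. List migrating domes separately.
6. **Check the direction.** Compare stalled, stimulated domes with inhibitor-treated shams, and graph volume change against speed. Swelling should emerge as speed falls. Continued shrinkage indicates outward transport only once motion and leaks are excluded.
7. **Challenge the swelling.** A reduction with ouabain, bumetanide or CFTR inhibition supports a role for ion transport.

This procedure rests on one kidney line and one inhibitor, so steps 6 and 7 are essential in mammary cells. The drug may itself change transport, so report the direction without claiming a rate.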